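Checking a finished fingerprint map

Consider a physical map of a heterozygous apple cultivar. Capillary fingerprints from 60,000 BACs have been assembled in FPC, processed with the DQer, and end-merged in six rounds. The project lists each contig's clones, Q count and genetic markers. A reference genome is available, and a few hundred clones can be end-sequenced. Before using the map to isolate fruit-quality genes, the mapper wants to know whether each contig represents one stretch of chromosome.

The loosest merges seem the natural suspects, but false joins can form in the stringent first build, possibly through repeats or duplications. Their band sharing is strong enough to withstand the DQer, which simply tightens the cutoff. What often remains visible is an excess of questionable (Q) clones.

Therefore, rank contigs by Q count divided by clone count. A contig with 18 Q clones among 60 scores 30%, above the working threshold of about 20%. Disregard tiny contigs with one Q. Also sample marker conflicts, late merges and random low-Q contigs.

Independent anchors supply the verdict. Align repeat-masked ends from along each candidate, accepting unique, properly oriented pairs within about two mean insert lengths. Two or more clones on each of two chromosomes establish a chimera, and distant clusters on one chromosome also need attention. A lone stray clone, or allelic clones sharing an interval, does not justify splitting. Try separating confirmed chimeras with a stricter rebuild, but expect to cut most by hand into pieces that each map to one region.

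The threshold is tentative, and laboratories differ in their findings. Check that your high-Q sample actually yields chimeras more often than your random one.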